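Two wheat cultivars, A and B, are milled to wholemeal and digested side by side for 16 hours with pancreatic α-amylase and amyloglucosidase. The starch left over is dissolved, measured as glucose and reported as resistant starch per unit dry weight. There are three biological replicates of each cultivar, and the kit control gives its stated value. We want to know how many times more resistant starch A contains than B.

Both wholemeals met only one α-amylase lot, and "resistant" means whatever that lot left undigested. Another lot can double the reading while controls and purified starch scarcely change, possibly because something in wholemeal hinders certain lots.

Write the result for flour f and lot l as y(f,l) = R(f) × k(f,l), where R is the underlying content and k is the lot's effect on that flour. Then

y(A,l)/y(B,l) = [R(A)/R(B)] × [k(A,l)/k(B,l)].

Because k varies between flours, the last term need not cancel, even side by side. Replication cannot remove it, and the control reveals only its own k.

Dividing one flour's results across lots instead cancels R. So assay both flours with two lots over several runs, holding other reagents fixed, and calculate d = ln[y(f,2)/y(f,1)] per run. Exponentiate the mean of d and its confidence limits to obtain each flour's lot factor, F.

Switching lots multiplies the A/B ratio by F(A)/F(B). If the factors agree, a common correction works. Otherwise, report both ratios and claim only what both support. Since R cancelled, this cannot identify the accurate lot.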